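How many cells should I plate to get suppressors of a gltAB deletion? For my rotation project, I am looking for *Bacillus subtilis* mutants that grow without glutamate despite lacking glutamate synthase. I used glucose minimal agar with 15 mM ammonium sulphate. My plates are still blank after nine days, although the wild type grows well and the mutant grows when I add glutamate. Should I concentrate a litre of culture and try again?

Raise the ammonium before you raise the cell number. Your recipe suits the native pathway. The likely substitute, aspartase running backwards followed by aspartate transaminase, is less efficient and needs much more substrate. You may already have plated the right mutants on agar that cannot support them.

1. Make glucose minimal agar with 134 mM ammonium sulphate, which is 268 mM ammonium, and 74 mM urea. This is the change that matters most. Include your present recipe and each change alone for comparison.

2. Wash the cells, spread about 10⁷ per plate, and keep them at 37°C for at least eight days.

3. Pick colonies throughout. Expect mutants lacking the aspartase repressor AnsR from around day three. Later colonies can carry amplifications, so examine read depth when you sequence. Add glucose if you keep isolates on LB, because any that have lost fumarase will grow poorly without it.

4. If the plates stay blank, try more substrate, within what the wild type tolerates, before larger platings or serial evolution. State the concentrations with any negative result.

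5. Rebuild the mutations in the parent, individually and in combination. Measure growth rates beside the wild type over roughly 0–300 mM ammonium, expecting the bypass to do best somewhere near 150 mM. A fully rebuilt strain may grow on agar that never yields suppressors, so its growth does not prove that agar suitable for selection.

6. Delete the aspartase gene from the parent and repeat the selection that worked. If suppressors vanish, they depend on that route under those conditions.

Extra substrate may also allow slight parental growth, giving mutations more chances to arise, but this is inferred and has not been separated from better mutant growth or osmotic effects. An osmotically matched control will check the last of these. In another species, treat these amounts as starting points. More substrate is unlikely to help if it is toxic, another step is limiting, or no suitable enzyme exists.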